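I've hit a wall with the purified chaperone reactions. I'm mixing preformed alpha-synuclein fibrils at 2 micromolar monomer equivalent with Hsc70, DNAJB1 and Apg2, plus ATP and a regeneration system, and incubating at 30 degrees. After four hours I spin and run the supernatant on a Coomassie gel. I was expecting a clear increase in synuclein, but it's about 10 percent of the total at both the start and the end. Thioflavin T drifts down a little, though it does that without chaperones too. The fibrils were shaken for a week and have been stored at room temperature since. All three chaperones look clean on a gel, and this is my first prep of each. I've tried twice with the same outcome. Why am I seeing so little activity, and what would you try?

My best bet is long, clumped fibrils, which disassemble poorly. In order, I'd check:

1. Fibrils. Sonicate just before use and compare with unsonicated material. Try another batch if needed, since polymorphs differ in susceptibility.
2. Ratios. Start with 4 µM Hsc70, 2 µM DNAJB1 and 0.2 µM Apg2, with 2 mM ATP, 5 mM MgCl2 and 50 mM KCl. Titrate Apg2, because excess inhibits.
3. An inactive prep. Check that DNAJB1 stimulates Hsc70's ATPase and Apg2 boosts it further. Remove tags, especially at Hsc70's C terminus or DNAJB1's N terminus, and swap in borrowed, active proteins individually.

Run aggregated luciferase reactivation alongside, as success points toward the fibrils. Include a no-ATP control, sample overnight too, and immunoblot both fractions, since your supernatant band is near Coomassie's limit.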